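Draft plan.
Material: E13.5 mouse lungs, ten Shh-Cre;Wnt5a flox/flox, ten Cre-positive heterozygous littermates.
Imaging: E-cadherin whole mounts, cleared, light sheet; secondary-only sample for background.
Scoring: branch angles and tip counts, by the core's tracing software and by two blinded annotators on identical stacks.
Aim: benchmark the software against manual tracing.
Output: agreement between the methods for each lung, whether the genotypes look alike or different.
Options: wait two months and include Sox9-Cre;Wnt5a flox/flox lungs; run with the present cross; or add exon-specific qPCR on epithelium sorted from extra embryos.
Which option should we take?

Each lung will be traced by the software and by two blinded people on identical stacks, and the result is how closely they agree. That comparison takes place within a specimen, so I should judge the extra options by whether they would improve it.

The genetics do invite questions. Wnt5a is expressed in lung mesenchyme as well as epithelium, and Shh-Cre leaves the mesenchymal source intact, so the mutants might have little phenotype. Recombination might also be incomplete. Either would matter greatly for a claim about what epithelial Wnt5a does in branching, but no such claim is planned. A lung with residual Wnt5a still has tips to count and angles to measure. Exon-specific qPCR would consume embryos and sorting time, and neither efficient nor poor deletion would change an agreement score. The Shh-Cre allele also removes one copy of Shh, but both groups carry it, and both methods see whatever anatomy results.

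Would Sox9-Cre lungs provide a tougher test? They might if their branching were more distorted, but that is uncertain, and a second driver mainly helps answer a biological question. If the present genotypes look alike, the benchmark will cover a narrower range of shapes and will describe performance on that range. Twenty E13.5 lungs should still offer many branches with varied orientations and crowding, so I don't see two months' worth of benefit.

The risks closer to the aim concern the images and the human reference. E-cadherin outlines the epithelial tree, clearing and light sheet imaging suit an organ this small, and the secondary-only sample shows background. Using identical stacks removes differences in acquisition between methods. Manual tracing is imperfect, but two annotators reveal how much people disagree, which gives a yardstick for the software's discrepancies. Blinding keeps expectations about genotype out of their tracing.

The material already in the plan can deliver the stated output whichever way the phenotype turns out, so my choice is to run with the present cross.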